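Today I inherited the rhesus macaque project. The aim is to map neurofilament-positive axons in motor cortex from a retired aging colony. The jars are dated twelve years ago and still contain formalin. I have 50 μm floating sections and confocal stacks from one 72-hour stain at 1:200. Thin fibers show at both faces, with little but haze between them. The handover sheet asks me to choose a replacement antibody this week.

Fibers at both faces mean that the epitope has survived, and a visible far face argues against simple light loss. After twelve years of cross-linking, the antibody may be moving slowly or running out on its way inward. Buying another now could waste a perfectly usable one.

I'll first give it a second 72 hours in newly mixed solution, still at 1:200, shaking at 4 °C. That needs no retrieval or clearing. Before permeabilizing and blocking, my new sections will get 18–24 hours of ultraviolet in phosphate-buffered saline, since tissue glow could be concealing fine axons.

This approach rests on mostly qualitative experience with human brain, so I must check it in macaque. I'll run neighbors through one, two and three rounds, include no-primary controls, and plot background-subtracted brightness through stacks taken at identical settings. I want the fewest rounds that show continuous fibers evenly throughout. If we move to 100 μm, I'll start with three primary rounds and two fresh two-hour secondary rounds.

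The order can wait eleven days. I'll place it if round three fails.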